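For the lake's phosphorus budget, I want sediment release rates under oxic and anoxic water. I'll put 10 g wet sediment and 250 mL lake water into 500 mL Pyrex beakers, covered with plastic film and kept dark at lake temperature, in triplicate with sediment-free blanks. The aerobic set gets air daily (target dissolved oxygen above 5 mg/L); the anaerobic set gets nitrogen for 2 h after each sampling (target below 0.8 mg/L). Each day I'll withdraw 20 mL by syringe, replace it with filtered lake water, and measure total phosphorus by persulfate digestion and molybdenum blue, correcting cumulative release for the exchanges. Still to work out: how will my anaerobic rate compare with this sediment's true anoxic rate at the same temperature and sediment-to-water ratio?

I first need to know what happens during the 22 hours when the nitrogen is off. Plastic film is permeable to oxygen and seals poorly around a beaker's rim and spout. Water at 0.8 mg/L is in equilibrium with only about 2% oxygen, so replacing roughly a tenth of the headspace with air is enough to threaten the target. That could easily happen overnight. The water is only about 4–5 cm deep, so it will follow the headspace within hours.

Could the sediment consume what gets in? Ten grams makes a layer only about 1–2 mm thick, with a demand of perhaps a few milligrams of oxygen per day at most. The headspace, if it returns to air, holds roughly 70–80 mg. I would therefore expect oxygen to rebound, plausibly to several mg/L, and to penetrate much of that thin layer. A reading just after flushing would miss this. The replacement water adds only about 0.2 mg of oxygen, just before flushing, so it matters much less.

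This rebound acts directly on the process being measured. Anoxic release usually depends heavily on the reduction of iron oxides, which needs sustained oxygen depletion, after nitrate has also been consumed. Returning oxygen delays that reduction and reoxidises dissolved iron, which captures phosphate and settles. Total phosphorus digestion cannot recover what stays on the bottom, and neither the blanks nor the exchange correction accounts for it.

I expect your anaerobic rate to underestimate the true anoxic rate, probably substantially if iron-bound phosphorus is important, and it may lie close to the aerobic rate. The exact shortfall needs measuring. I would use gas-tight glass bottles with butyl stoppers, sample through the stopper under nitrogen, replace with deoxygenated water, and confirm anoxia with an optical sensor spot just before each flush.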